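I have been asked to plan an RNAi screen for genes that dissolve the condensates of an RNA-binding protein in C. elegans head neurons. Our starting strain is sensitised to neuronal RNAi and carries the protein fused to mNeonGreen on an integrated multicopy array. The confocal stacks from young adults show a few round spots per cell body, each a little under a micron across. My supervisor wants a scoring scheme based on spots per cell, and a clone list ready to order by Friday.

Every hit will depend on these spots belonging to our protein, and nothing yet shows that they do. Although mNeonGreen is monomeric in vitro, it can form largely immobile foci of this size in worm neuronal cell bodies with nothing attached. I could end up screening for genes that affect tag aggregation.

Lowering expression would not settle it, because the foci weaken but persist at single copy. Moving the tag could also preserve them. Before ordering, I need the following, and the first two matter most.

1. I will express mNeonGreen alone, matching promoter, expression level, neurons and age, and compare focus size and frequency in unsaturated images.

2. I will rebuild the fusion with mEYFP, which stays diffuse even when overexpressed. I must confirm A206K, since ordinary EYFP forms some foci. I will avoid mCherry, which also aggregates. Both fusions need similar expression, ideally from a single copy or the endogenous locus.

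3. I will photobleach spots and diffuse regions in about ten animals per condition, starting with 200 ms at full power and 45 seconds of recording, and adjusting until the diffuse control clearly bleaches and recovers. After correcting for background and imaging losses, recovery is (final − postbleach)/(prebleach − postbleach). Recovery of only about a third would suggest solid aggregates, although real stable structures can behave similarly.

4. I will check for lysosomal accumulation. Acid quenches EYFP, so spots visible with it are unlikely to be lysosomes, but a lysosomal marker is more direct.

5. I will seek agreement with a granule marker or antibody staining.

The evidence for this artefact is thin and concerns unfused tags in young adult head neurons, so our spots may be real. I will screen if they survive the swap at near-native expression, are absent from the tag-only control and match the marker. Until then, I will call them possible tag aggregates.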